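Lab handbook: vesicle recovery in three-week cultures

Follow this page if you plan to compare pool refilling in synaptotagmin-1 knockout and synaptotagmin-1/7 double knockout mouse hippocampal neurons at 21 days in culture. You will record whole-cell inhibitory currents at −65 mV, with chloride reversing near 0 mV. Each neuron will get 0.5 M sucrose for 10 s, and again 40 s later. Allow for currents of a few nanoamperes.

Each trace arises when sucrose empties the release-ready vesicles and the resulting current crosses the access resistance joining cell to pipette. In these knockout cultures, that resistance roughly doubles between pulses. This should depress the second charge, although how far remains unsettled.

1. Cancel pipette capacitance and give a 5 mV hyperpolarizing step 100 ms before each pulse. Divide the step by the peak capacitive current. You need both resistances because the first cannot reveal the rise.

2. Multiply each current, I, by its uncompensated resistance, R. This voltage error shows how much of the 65 mV driving force is lost.

3. Report both resistances, their ratio and the errors by genotype, because equal rises should distort larger currents more.

4. For appreciable errors, first try series resistance compensation, reset before each pulse. Also recalculate each point as I/(1 − IR/65 mV), using magnitudes, before subtracting steady current and integrating. If rises or errors differ between genotypes, keep only conclusions that survive this.

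5. Unless both errors are negligible, label second-to-first charge ratios as rough relative recovery at 40 s.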